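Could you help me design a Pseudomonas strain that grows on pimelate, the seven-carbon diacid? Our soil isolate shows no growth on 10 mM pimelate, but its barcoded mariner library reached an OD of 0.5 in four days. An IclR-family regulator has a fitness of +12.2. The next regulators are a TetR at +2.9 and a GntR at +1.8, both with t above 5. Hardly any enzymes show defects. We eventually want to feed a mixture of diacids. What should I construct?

Each score is approximately the log2 change in a mutant's abundance, centered so that a typical gene is zero. On pimelate the typical mutant sits still, so one that merely creeps along can take over. The IclR deletion may therefore grow very badly. Each cell also has just one insertion, so if two repressors restrict different steps, the strain you need was never in the pool. Plan on a double deletion from the outset.

1. Assay the library on pimelate, neighboring diacids such as adipate, suberate and azelate, and glucose. Include diacids that the parent uses well and ones it uses poorly.

2. Retain all regulators with pimelate fitness above 1 and t above 4. Both of your runners-up qualify.

3. Promote whichever scores strongly on another diacid but not on glucose. This counts for more than its rank on pimelate.

4. Examine adjacent operons and the targets of known homologs. An enriched regulator beside catabolic genes depleted in the same condition probably represses them. Seek complementary jobs, such as CoA activation and beta-oxidation.

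5. Identify pathway enzymes from the diacids that support the parent. One dominant mutant may have muted their pimelate scores.

6. Construct the IclR deletion, the best partner's deletion and the double, all in frame and in the same round. This is the step that matters most, because a partner can give no growth alone and still be needed. Leave unsupported hits for later.

7. Grow all three and the wild type in replicate on every diacid. Judge lag, rate and final density, and watch for losses at neighboring chain lengths.

8. Follow each compound's depletion in your mixture. Keep the sole-carbon tests, since one diacid may induce the enzymes for another.

This works only if the enzymes are present but repressed. Its support is narrow and the mechanism unconfirmed, so keep a single deletion if it performs as well as the double.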